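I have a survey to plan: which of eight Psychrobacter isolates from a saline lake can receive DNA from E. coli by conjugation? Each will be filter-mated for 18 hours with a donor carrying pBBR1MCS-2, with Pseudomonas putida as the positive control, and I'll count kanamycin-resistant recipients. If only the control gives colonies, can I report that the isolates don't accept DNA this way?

I would be inferring entry from something that also requires upkeep. DNA that gets in but is never copied leaves the same blank plate as DNA that stays out. My control vouches for the donor, but says nothing about maintenance in the lake isolates, so I could write off eight perfectly good recipients.

That report wouldn't be justified. Broad as its range is, pBBR1MCS-2 can fail in Psychrobacter, and a native replication module can rescue it, which makes replication the probable cause. Labs' results diverge, and at least one strain does fine with the original, so each isolate needs checking.

I'll base the survey on an empty native-replicon shuttle, ideally the same backbone with the module added, and run plain pBBR1MCS-2 beside it. Shuttle-only colonies would point to replication. I'll confirm positives by recovering intact plasmid before anyone clones into either vector.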